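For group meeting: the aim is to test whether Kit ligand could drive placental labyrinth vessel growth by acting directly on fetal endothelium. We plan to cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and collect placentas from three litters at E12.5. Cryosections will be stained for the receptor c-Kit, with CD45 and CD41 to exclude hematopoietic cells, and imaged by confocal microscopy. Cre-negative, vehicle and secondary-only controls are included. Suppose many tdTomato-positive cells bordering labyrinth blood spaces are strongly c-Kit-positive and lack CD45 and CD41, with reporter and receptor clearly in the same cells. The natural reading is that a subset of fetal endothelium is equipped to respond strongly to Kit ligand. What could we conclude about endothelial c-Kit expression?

I need two things to hold: the c-Kit signal must belong to the red cells, and the red cells must be fetal endothelium. Clear confocal colocalization and the secondary-only control support the first. Hemogenic endothelium could yield labeled c-Kit-positive blood progenitors, but CD45 and CD41 should catch most of those by E12.5, leaving too few to explain many lining cells. Maternal endothelium is excluded because Cre comes from the father. Leaky recombination would blur the timing of labeling, which hardly matters for this question.

That leaves the step from tdTomato to endothelium. I trust Cdh5-CreERT2 in retina or embryonic skin because Cdh5 activity there is essentially endothelial, and a cell lining a blood space is an endothelial cell. Does either hold in the placenta? The labyrinth has two interwoven circulations, and the maternal spaces are lined by trophoblast. Trophoblast comes from the conceptus, so it carries both Cre and Ai14. It can also adopt endothelial features, including VE-cadherin expression, where it contacts maternal blood. I don't know whether this transgene recombines in labyrinth trophoblast at E10.5, but nothing in the design excludes it.

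Would such a cell give the whole result? Trophoblast can express c-Kit, and it would border a blood space and be expected to lack CD45 and CD41. Its labeling would depend on Cre and 4-hydroxytamoxifen, so every control would look clean. Nucleated fetal red cells could help me identify lumens, but the layers between the circulations are too thin for me to rely on position alone. The alternative also changes the biology, since Kit ligand could then affect vessels indirectly through trophoblast.

I would tell the group that this result shows c-Kit on Cdh5-lineage-labeled, apparently nonhematopoietic cells, without yet establishing endothelial expression, let alone responsiveness. We should keep the cross and stain spare sections for c-Kit with nuclear ERG for endothelium and cytokeratin for trophoblast. I will count the strongly c-Kit-positive red cells as endothelial only if they are ERG-positive and cytokeratin-negative.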